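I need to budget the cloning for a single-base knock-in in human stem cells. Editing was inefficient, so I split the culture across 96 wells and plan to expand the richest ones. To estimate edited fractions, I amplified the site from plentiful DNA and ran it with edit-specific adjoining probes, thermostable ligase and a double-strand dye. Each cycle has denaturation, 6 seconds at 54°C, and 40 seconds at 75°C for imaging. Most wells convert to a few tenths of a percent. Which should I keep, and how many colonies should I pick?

At such low fractions, a ligation signal combines real edits with falsely joined probes, and the imaging step probably contributes to the false part. Your ligase stays active at 75°C, where probes can still pair momentarily despite being above their predicted Tms. Holding ten seconds longer than necessary can make detection and quantification about three times worse without disturbing efficiency. Ranking your current numbers could therefore select empty wells and leave you picking too few colonies.

1. Shorten imaging first, as far as stable readings allow. Compare 15, 20 and 30 seconds against your 40, and retain the 6-second ligation.
2. Make each adjoining pair unequal, with Tms of 65–67°C and 69–70°C and a ligated product at least 10°C higher.
3. Take every well's PCR to plateau, add exonuclease I and phosphatase, heat-kill them, and dilute 100- to 400-fold. Keep the ligation mixes cold during assembly.
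4. Image at the highest temperature that preserves the product duplex on a melt curve, refining it one degree at a time.
5. Include standards and about 25 unedited parental samples for each condition. Fit Ct = a + b × log10(frequency). Using the parental mean m and standard deviation s, detection begins at 10^((m − 3s − a)/b) and quantification at 10^((m − 10s − a)/b). Adopt the condition that minimises them, and recalculate whenever timing changes. The effect is documented only narrowly, so rely on these values for your locus.
6. Verify with known genomic blends that regressing measured on true log frequency gives a slope of about one and an intercept of about zero.

Then reassay the plate and keep the highest wells above the quantification limit. For heterozygous edits in diploid cells, the edited cell fraction p is twice the allele fraction. Picking about 3/p colonies gives a 95% chance of at least one edited clone, assuming equal cloning efficiency.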